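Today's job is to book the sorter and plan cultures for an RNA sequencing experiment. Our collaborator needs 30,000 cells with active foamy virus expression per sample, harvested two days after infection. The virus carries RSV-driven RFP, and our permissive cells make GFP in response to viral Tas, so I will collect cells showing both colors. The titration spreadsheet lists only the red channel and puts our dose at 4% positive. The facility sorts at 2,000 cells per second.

Normally I would assume that at least half the red cells qualify and prepare 1.5 million cells, but that could leave me fivefold short. RSV drives RFP even from genomes that never get Tas started from its weak internal promoter. I should expect only around a tenth to be green.

My input is the target divided by the product of the red fraction and the green share. That gives 30,000/(0.04 × 0.1) = 7.5 million cells, or about 63 minutes per sample before allowing for sorting losses. Any sample with that promoter repressed needs a separate budget, since a 1% share would mean at least 75 million cells.

Support for the one-tenth estimate is limited, so I will measure both colors in a small, low-dose infection at 48 hours before confirming the booking.

If we change to a virus with RFP linked to Tas, I must titrate again and drop the tenfold allowance, because its red count already leaves out inactive infections. For our present virus, I will provisionally reserve ninety minutes per sample.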